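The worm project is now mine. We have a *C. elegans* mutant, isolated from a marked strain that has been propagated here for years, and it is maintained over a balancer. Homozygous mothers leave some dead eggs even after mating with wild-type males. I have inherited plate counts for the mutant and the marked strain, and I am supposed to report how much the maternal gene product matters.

I can't assume our marked strain hatches well, and its own losses could hide the mutant's. Balanced sisters could mask background recessives and inflate the difference. I'll use both controls, with the same fathers, and stage timed embryos by counting nuclei.

If parental embryos stall at one cell, I'll compare stages twice, first keeping and then excluding those arrests in every genotype, and note the fractions excluded. I'll credit the gene if the controls then match and mutants differ from each. Should mutants stall at that same point, I'll have to outcross or attempt rescue.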